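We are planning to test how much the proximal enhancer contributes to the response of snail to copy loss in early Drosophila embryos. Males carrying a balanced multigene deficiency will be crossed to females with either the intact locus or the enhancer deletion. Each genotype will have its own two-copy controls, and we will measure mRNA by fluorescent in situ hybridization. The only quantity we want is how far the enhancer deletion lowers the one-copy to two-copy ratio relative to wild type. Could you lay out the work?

Your crosses are sufficient for that question. The direction of a cross matters when you want to state how much compensation a genotype achieves. With a balanced multigene snail deficiency, the ratio is some 0.25 higher from carrier mothers than from carrier fathers, so a claim of partial or complete compensation calls for both directions.

You are asking only for a difference between genotypes. Wild type and the enhancer mutant move by about the same amount when the cross is reversed, leaving the gap nearly unchanged. Proceed as follows.

1. Use males from the same deficiency stock for both one-copy groups. This consistency matters most, because mixing directions would put the parental shift straight into your difference.
2. Produce each group's two-copy controls from mothers of the same genotype as that group's mothers. The wild-type controls should carry two intact alleles, and the mutant controls two enhancer-deleted alleles.
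3. Collect all four groups under the same conditions, genotype the embryos, and select the same narrow developmental stage.
4. Stain the groups together and image them with fixed settings. Measure the same region of the expression domain, subtracting background in the same way throughout.
5. For each genotype, calculate R as its mean one-copy signal divided by its own mean two-copy signal.
6. Subtract the mutant R from the wild-type R. Repeat with independent collections, and calculate a confidence interval that carries the uncertainty of all four means.
7. State in the methods that fathers supplied the deficiency, and word the conclusion in terms of the gap. A positive gap whose interval excludes zero indicates that the enhancer deletion impairs compensation.

Keep the single direction you have planned, and report the difference between the two ratios.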